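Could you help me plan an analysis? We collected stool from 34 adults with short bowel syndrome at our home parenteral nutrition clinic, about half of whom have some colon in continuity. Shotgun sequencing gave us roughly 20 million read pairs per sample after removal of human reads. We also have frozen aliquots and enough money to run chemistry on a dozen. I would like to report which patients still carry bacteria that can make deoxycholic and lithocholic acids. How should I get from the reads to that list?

Base each patient's call on baiE. It is tempting to sum bai hits or require most of the operon, but baiA, baiB, baiCD, baiF and baiH can all appear in short bowel stool with almost no secondary bile acids. They belong to large enzyme families, so bacteria without the pathway probably supply matches to all five. Their agreement offers no protection.

1. Collect all eight Bai proteins, where present, from Clostridium scindens, uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25. Add homologs as decoys. Classic producers supply only a small share of human gut baiE, so narrow references make negatives unreliable. Simply loosening thresholds can admit baiE-like genes from outside complete operons.

2. With those references, start at 80% identity over 30 residues and require two independent fragments per gene.

3. Inspect the patient-by-gene table. Genes that stay common where the rest of the operon is missing should not decide anything.

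4. Call a patient positive for baiE plus baiG or baiI, checking that the five widespread genes are there too. Call them negative when baiE, baiG and baiI are all undetected.

5. Mark other patterns uncertain and inspect the alignments. Some producers lack baiG or baiI, so let baiE decide if you need a yes or no.

6. Check depth. Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. At your depth, a 0.1% carrier with a 3.5 Mb genome gives about three fragments of a 500 bp gene and could be missed.

7. Spend your chemistry budget on bile acids in positives, negatives and samples with unsupported baiE. Positives should contain substantial deoxycholic and lithocholic acids, and negatives mostly primary bile acids. This rule has little evidence behind it and no independent validation, so use those measurements to settle your thresholds.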